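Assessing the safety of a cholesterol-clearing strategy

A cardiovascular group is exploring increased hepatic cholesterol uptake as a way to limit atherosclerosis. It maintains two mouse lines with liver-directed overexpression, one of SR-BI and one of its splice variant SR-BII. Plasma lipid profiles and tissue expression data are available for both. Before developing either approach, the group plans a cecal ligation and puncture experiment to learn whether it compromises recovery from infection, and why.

The assessment must include the adrenals, which in mice stock their cholesterol from HDL. Hepatic SR-BI overexpression can leave them nearly empty in healthy animals despite negligible local transgene expression. A simple survival comparison could therefore report a hormonal liability as an immune one.

First, stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, allowing about five mice per group. Outline the cortex with a counterstain and include wild-type tissue in every batch, since depleted glands resemble failed staining. Calculate 100 × droplet area / cortical area. Do not substitute plasma HDL cholesterol. If you report it, check ELISA against an enzymatic assay on the same samples, with sex-matched controls.

Second, compare corticosterone during sepsis in about eight mice per genotype. The benchmark is the septic wild-type level, because even deficient glands can raise their output.

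Third, and most importantly, assign steroid and vehicle arms to every genotype, including wild-type. Roughly 15 to 20 mice per arm can reveal a large rescue, while a genotype-by-treatment test requires more.

Fourth, give 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate under the skin immediately after the operation, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Administer half doses on each of the next four days. Add a glucocorticoid-only arm to learn whether that component suffices.

Fifth, measure benefit against the vehicle arm of the same genotype. Steroids may worsen control survival and erase a gap without helping anyone. Improvement suggests an adrenal contribution if the lipid and hormone findings agree, a necessary check because steroids also dampen inflammation directly. No improvement directs attention elsewhere.

Reach a separate verdict for each line, since partial lipid loss can coexist with adequate hormone output. The evidence is narrow, covering males with early, antibiotic-treated sepsis, so repeat these checks in the sex and conditions you intend to use.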